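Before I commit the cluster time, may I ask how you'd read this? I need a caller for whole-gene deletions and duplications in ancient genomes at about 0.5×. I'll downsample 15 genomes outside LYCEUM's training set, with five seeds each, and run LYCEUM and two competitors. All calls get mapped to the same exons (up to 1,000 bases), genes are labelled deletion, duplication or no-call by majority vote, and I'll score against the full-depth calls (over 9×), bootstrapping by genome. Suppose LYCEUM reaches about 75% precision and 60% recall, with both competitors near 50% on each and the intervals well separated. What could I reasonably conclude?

The comparison looks fair to me. The genomes are outside LYCEUM's training set, all three callers get the same reads and gene-labelling rule, and bootstrapping by genome avoids treating five seeds as five independent samples. LYCEUM also leads on both precision and recall, so it hasn't simply traded one for the other.

What I'd think hardest about is the reference, since full-depth calls are themselves estimates. Could their errors create the lead? At 9×, a 20 kb gene gets roughly 3,000 reads of 60 bases, so counting noise is small beside a 50% change in depth. Systematic errors, such as mapping artefacts, can persist, and LYCEUM could gain some credit for reproducing them if its training labels came from the same reference caller. That limits claims about biological truth. But your practical choice is which tool best recovers, from 0.5× data, what you would have called with deeper sequencing, and scoring everyone against one common full-depth call set measures that directly.

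On those numbers, about three quarters of LYCEUM's calls would match the full-depth result, against half for the others. It would still miss about 40% of the reference events, so a no-call wouldn't establish normal copy number.

I'd run it. With that outcome, you could reasonably conclude that LYCEUM is the best of the three at recovering full-depth gene calls at 0.5×, and use it for comparable ancient genomes.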